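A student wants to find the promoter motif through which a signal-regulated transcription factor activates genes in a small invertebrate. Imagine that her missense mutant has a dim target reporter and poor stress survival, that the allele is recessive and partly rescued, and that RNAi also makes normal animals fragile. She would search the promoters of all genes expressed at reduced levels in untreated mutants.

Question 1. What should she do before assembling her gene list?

She should knock the factor down in the mutant and in wild type, each with an empty-vector control, and score reporter and survival separately. Her present evidence fits an inactive protein, but also one that actively represses. In the second case, her list could include genes that need no activation by this factor at rest.

Question 2. How should the result guide her?

If the reporter recovers, the mutant product causes the defect, even with little improvement in survival, and she should set that list aside. If nothing changes, she should verify depletion. Verified knockdown without reversion supports loss of function, provided missense homozygotes and missense/null animals are no worse than two independent nulls. Wild type and each allele over wild type serve as controls.

Question 3. Which genes should enter the search?

She should compare nulls with wild type, both untreated and stimulated, since normal basal expression can hide lost induction. She should search the genes whose expression or induction fails in both nulls, and add the missense data only if that allele proves to be a simple loss.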